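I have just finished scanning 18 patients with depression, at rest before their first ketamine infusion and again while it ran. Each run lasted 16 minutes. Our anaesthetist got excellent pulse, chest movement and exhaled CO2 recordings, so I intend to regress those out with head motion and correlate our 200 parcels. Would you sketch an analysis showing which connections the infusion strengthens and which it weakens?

Add noise removal by spatial independent component analysis (ICA), and run your intended analysis beside it. Even excellent monitoring leaves patterned artefacts that can pass for strengthened connections. With ketamine, your plan may show mainly strengthening while ICA shows mainly weakening in the same scans.

Have FIX classify each run's components, then inspect maps, time courses and spectra from before and during infusion. Fit one regression containing the noise components, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2. The recordings still matter because ICA misses global noise. Then run recordings-only, tissue-only and ICA-only versions, all with motion terms.

Next, find out whether sheer model size matters. Scramble the Fourier phases of the ICA and physiological regressors until each has an absolute correlation under 0.1 with its original, and append them to the tissue version. If increases persist, size does not explain the reversal.

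Test paired Fisher z differences with false discovery rate correction. Prefer the combined model, acknowledging that no ground truth exists, and reserve "robust" for connections that agree across pipelines.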